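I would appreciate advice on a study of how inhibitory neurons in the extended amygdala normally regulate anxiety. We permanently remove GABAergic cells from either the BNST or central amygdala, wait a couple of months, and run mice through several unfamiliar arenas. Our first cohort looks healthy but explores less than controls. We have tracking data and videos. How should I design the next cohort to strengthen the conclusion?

Build it around EEG recorded during behavior. Your waiting period is long enough for these lesions to produce epilepsy, sometimes fatal. New surroundings may provoke attacks, so additional arenas could simply reproduce the same ictal or postictal inactivity.

First, screen your existing footage for convulsive signs with group labels hidden, and audit deaths.

Next, equip ablated and control mice for synchronized video-EEG. Collect several home-cage days, then every transfer and test. Using baseline and control signals to set thresholds, check motionless periods for spikes and high-amplitude discharges that give way to a flattened trace. State how many animals seize, and present exploration before and after removing seizures and their EEG-defined recovery periods. What remains may still be a consequence of epilepsy, and limited surface recordings can overlook rare or deep seizures.

Because your question concerns normal function, add acute reversible inhibition or an earlier test. Monitor those too, as neither is known to be seizure-free. Evidence is limited to small groups of males, so assess females and partial lesions separately.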